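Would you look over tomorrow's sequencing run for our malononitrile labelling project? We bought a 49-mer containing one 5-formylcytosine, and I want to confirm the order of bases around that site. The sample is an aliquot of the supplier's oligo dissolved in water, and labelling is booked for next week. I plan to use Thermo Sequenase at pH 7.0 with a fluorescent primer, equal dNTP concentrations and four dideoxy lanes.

Go ahead with equal dNTPs and your four ordinary lanes. The nucleotide balance needs special attention when this enzyme copies the malononitrile adduct near pH 7.0. It then inserts either A or G and pauses after A, so lowering dATP and raising dGTP helps. Your aliquot has not met malononitrile. Plain 5-formylcytosine pairs with G and reads as C, leaving no reason to skew the mix.

1. Anneal the primer to the template, allowing about 3 pmol primer and 4 pmol template per reaction. Make sure the region you want lies downstream of the primer.
2. Set up four 10 µL reactions in your buffer, each with 2 U enzyme and equal dNTPs, for example 75 µM each.
3. Include one ddNTP per tube at your usual ratio for short templates. A few percent of the matching dNTP is a reasonable starting point. Prepare a routine control without terminator as well.
4. Extend using your normal time and a temperature suited to the primer.
5. Stop with formamide and EDTA loading buffer, heat to denature, and resolve the products on a denaturing polyacrylamide gel.
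6. Read the new strand from the bottom upwards and compare it with the reverse complement of the template you ordered. Expect a band in the ddGTP lane at the modified position, and mostly full-length product in the control.

If the ladder fades too early, use less terminator. If nearly everything runs to full length and the ladder is weak, use more.

This run will confirm the base order, but it will not distinguish 5-formylcytosine from ordinary cytosine, so consult the supplier's mass spectrum for evidence of the formyl group. Revisit the dATP:dGTP ratio if you sequence the labelled material next week.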